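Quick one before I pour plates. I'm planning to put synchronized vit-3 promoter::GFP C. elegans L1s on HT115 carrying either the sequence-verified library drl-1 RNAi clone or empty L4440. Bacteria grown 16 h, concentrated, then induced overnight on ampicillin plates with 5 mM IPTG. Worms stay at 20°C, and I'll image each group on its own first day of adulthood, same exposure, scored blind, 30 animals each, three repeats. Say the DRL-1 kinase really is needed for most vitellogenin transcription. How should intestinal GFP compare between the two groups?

Feeding RNAi works well in the intestine, where vit-3 is expressed, and starting at L1 gives it a couple of days to act before vitellogenin transcription switches on around the L4-to-adult transition. There will therefore be essentially no earlier pool of stable GFP to mask a decrease. Your induction conditions are reasonable too.

One thing to weigh is whether the double-stranded RNA could silence another gene. To mislead you, the insert would need a substantial stretch of near-identical sequence in a second transcript, and that gene would itself have to strongly affect vitellogenin expression. That is unlikely for a verified clone, since sharing a kinase fold rarely means sharing that much nucleotide sequence. A quick BLAST of the insert is enough for now.

The other is that knockdown animals may grow slowly, and younger worms would look dim regardless of any specific regulation. Imaging each group on its own first day of adulthood largely deals with this. Judge that by vulval morphology and time since the final moult, because the knockdown adults may also be smaller.

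You should see clearly lower intestinal GFP on drl-1 RNAi, with bright L4440 controls and dim knockdown animals, probably a severalfold difference. Expect some residual signal and worm-to-worm variation, since RNAi is incomplete. Set the exposure so the controls don't saturate, and compare background-subtracted mean intensity so that body size doesn't drive the result. Go ahead and pour the plates.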